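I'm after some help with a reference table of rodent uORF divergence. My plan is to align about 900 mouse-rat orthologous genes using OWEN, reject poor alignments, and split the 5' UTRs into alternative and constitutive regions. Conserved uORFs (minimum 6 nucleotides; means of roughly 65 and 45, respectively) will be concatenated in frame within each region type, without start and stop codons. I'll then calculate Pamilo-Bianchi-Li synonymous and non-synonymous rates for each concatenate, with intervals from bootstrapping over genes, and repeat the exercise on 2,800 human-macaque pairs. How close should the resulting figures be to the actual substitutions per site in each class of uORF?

Let's start with what Pamilo-Bianchi-Li was built for: reasonably long protein-coding alignments, read in one frame, at moderate divergence. It sorts sites by degeneracy and corrects transitions and transversions separately. It doesn't require a functional protein, so we can apply it to uORFs even if their peptides do nothing.

First we need enough sites. A single uORF of 45 or 65 nucleotides would give unstable ratios and corrections, but we pool before estimating. Even a hundred uORFs give us roughly a thousand or more synonymous sites, which makes small-sample bias negligible. Dropping starts and stops removes positions conserved by definition, and bootstrapping genes respects their clustering.

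Next we need the substitution model to be adequate. These UTRs are often GC-rich, with uneven rates among sites, so we could undercount repeated hits. That matters greatly near saturation, but we expect roughly 0.1 to 0.2 substitutions per site for mouse-rat and around 0.05 for human-macaque. The entire multiple-hit correction is then only about 15% or less, and we would be getting just part of it wrong.

Finally we need meaningful codons. Overlapping uORFs can make a change synonymous in one frame and non-synonymous in another, but the label remains correct for the frame being counted. Requiring intact uORFs also excludes changes that create stops, but those make up only about 5% of possible non-synonymous changes. With frame-preserving alignments, neither should seriously distort the table.

So we should expect figures close to the actual average substitutions per site, with systematic error of roughly a few percent to ten percent in rodents and less multiple-hit error in primates. Sampling error may well be larger, particularly for the smaller class, and the bootstrap will show it. We can go ahead, labelling the values as averages for conserved, alignable uORFs.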